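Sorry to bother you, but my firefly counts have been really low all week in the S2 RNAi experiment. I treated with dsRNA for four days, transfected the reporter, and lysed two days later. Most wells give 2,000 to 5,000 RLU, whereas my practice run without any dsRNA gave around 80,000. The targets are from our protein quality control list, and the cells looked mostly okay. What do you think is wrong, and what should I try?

My best bet is poor transfection because the cells became too dense during the four days of RNAi. Overgrown S2 cells can look fine but transfect badly, and your practice run probably used freshly plated ones. A drop across most targets also suggests a shared step. The fix is to resuspend and count on day three or four, then replate in fresh complete medium at your practice density (usually around 1 million per mL) and transfect within a day. This also removes leftover dsRNA that could interfere with transfection.

Check your nontargeting dsRNA wells first, if you have them. If they're low too, suspect the procedure. If they're near 80,000, the knockdowns may be responsible, since losing core chaperones or proteasome subunits can impair growth, translation or luciferase folding. In that case, shorten RNAi to two or three days before transfection. If you included Renilla, a drop in both signals suggests transfection or cell number, while normal Renilla points to the firefly plasmid, reagent or a real reporter effect. Also make sure your control dsRNA isn't against luciferase, which is a common choice.

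The other candidates are a harsh dsRNA treatment and a reagent that has gone off. Column-purify the dsRNA, check it on a gel, use about 10 to 15 µg per million cells, and limit any serum-free soak to 30 to 60 minutes. Use fresh luciferase substrate with the original reader settings, and check that any inducer was added.

Before repeating the whole set, run one small plate with freshly plated cells, four-day mock-treated cells, nontargeting dsRNA and two targets, testing the four-day groups with and without replating. Use one transfection mix containing Renilla. Recovery after replating points to culture condition, low counts only with dsRNA implicate the treatment, and low counts even in fresh cells implicate the plasmid or reagents. If transfection remains poor, transfect one batch first and then split it into the dsRNAs, or use a stable reporter line.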